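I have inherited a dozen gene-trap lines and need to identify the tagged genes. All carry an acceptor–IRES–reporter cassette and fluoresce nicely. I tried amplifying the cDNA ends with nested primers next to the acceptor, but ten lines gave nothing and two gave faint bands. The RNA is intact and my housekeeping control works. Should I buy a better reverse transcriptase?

Change the primers first. Splicing can skip the intended acceptor for a cryptic one beside the reporter, and no enzyme can prime from a site that has been removed. Your faint bands could be minor isoforms.

Repeat the 5' RACE from within the reporter's coding region, which fluorescent lines must express. Try antisense primers 200–300 nucleotides past the start codon for cDNA synthesis, 120–180 for the first PCR and 50–100 for the second. Avoid sequence common to other markers, and sequence the products however short they look.

Follow each sequence upstream to where it departs from the cassette, cut there, and map the host part. Accept the junction if it follows a cassette AG, meets a host donor, and flanking genomic PCR places the insertion downstream in the right orientation. Then compare the acceptors across your lines. Without the IRES, the host reading frame may matter.

The precedent for this explanation is narrow, so let those junctions decide whether it applies to you.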